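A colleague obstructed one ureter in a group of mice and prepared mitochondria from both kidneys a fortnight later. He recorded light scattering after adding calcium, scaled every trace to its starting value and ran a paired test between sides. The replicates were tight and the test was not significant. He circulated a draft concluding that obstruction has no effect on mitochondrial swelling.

This conclusion needs a reference that the experiment lacks. The opposite kidney has spent a fortnight doing extra work in an injured animal, and its mitochondria can also be markedly altered. Any change common to both sides vanishes in a paired comparison, however good the replicates are.

The draft should read, "No difference was detected between kidneys, and this design cannot distinguish no effect from a bilateral effect." Damage on both sides is plausible, but he cannot claim that either.

To settle it, he needs a new cohort with concurrent sham operations. He should prepare all three kidney groups together at matched protein concentration, then estimate each side against sham and the paired difference, all with confidence intervals.

He should also show raw absorbance at 520 nm beside the calcium response, (initial − final)/initial. Scaling erased the starting values, and previously swollen mitochondria may have little response left. Since purity affects scattering too, EGTA and cyclosporin A controls are needed before he attributes low absorbance to permeability transition.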